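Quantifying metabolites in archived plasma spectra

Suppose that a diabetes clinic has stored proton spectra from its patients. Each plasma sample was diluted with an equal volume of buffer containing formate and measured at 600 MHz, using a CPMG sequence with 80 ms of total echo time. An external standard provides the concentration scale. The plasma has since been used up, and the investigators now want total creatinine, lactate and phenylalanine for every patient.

Integration gives only the visible concentration, typically 0–30% below the total, because CPMG filters out protein-bound signal. Fortunately, when molecules exchange quickly between free and bound states, the surviving peak widens as its area falls. Each spectrum therefore records its own loss.

First record well-shimmed protein-free standards with the same buffer, temperature and apodization. In standards and samples, fit the full width at half maximum, in Hz, of formate and one resolved line per metabolite. Formate does not bind protein, so it tracks shimming. For each patient and metabolite, calculate:

Shim = sample formate width − standard formate width

Broadening = sample metabolite width − standard metabolite width − Shim

Total = Visible × (0.9984 + 0.567 × Broadening)

Thus a 1.8 Hz line, with a 1.0 Hz standard and a 0.2 Hz shim term, turns a dilution-adjusted 60 µM into 80 µM. Inspect the fits, since 0.1 Hz moves the factor by about 0.06. Adding a T₂ correction would count the loss twice.

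These coefficients come from one spectrometer at the settings above. Check them with reference plasma, and recalibrate for other settings. Vanished peaks and slowly exchanging metabolites cannot be recovered.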